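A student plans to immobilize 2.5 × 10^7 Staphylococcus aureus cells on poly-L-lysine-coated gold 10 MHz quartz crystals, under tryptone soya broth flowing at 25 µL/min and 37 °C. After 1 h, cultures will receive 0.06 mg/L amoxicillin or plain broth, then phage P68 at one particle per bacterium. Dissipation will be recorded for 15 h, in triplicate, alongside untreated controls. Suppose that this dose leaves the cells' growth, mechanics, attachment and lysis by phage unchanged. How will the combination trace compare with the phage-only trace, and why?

I start with what a quartz microbalance was built to measure, which is a thin, rigid, evenly attached film whose mass sets the frequency shift. Living staphylococci have none of those properties. They are hydrated particles about a micrometre across, while the shear wave reaches only roughly 0.2 µm into the broth. Dissipation therefore reports cell contacts and mechanics as well as numbers, and I wouldn't convert it directly into a count. Could that make the two arms differ? It could if amoxicillin softened the walls or loosened attachment, but both are stipulated to be unchanged, along with growth and lysis. Whatever relationship links cells to signal is the same in both arms.

I also wonder whether amoxicillin could adsorb to the gold or poly-L-lysine and produce its own signal. At 0.06 mg/L, it is only about 0.16 µM, in a broth containing grams per litre of peptides that have already had an hour to coat the surface. Even a complete layer of such a small molecule would be roughly a nanometre thick and nearly rigid. It might shift frequency slightly, but would add very little dissipation beside a layer of bacteria. The dose is also far too low to change the broth's viscosity or density appreciably, so I dismiss a direct drug signal.

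I expect the combination trace to match the phage-only trace within ordinary variation between crystals. Both should show dissipation rising during early growth, then turning over and declining as lysis spreads, with the same timing and size. Attached debris may keep both above the bare-surface baseline, while the untreated controls continue to rise or plateau. The traces match because the drug changes nothing that the sensor appreciably responds to.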